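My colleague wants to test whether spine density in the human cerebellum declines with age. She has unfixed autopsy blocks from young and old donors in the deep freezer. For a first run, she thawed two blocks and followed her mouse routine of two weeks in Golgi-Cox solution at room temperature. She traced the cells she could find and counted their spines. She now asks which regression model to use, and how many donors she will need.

Brain that was frozen without fixation starts digesting itself once it thaws and warms, probably faster than the stain can reach its interior. Her routine could therefore reveal only about a quarter of the neurons that cold staining would, with many spines lost. An age effect might reflect unequal decay, and a real one might disappear. No regression can recover those spines, so she should repeat the pilot near 0 °C before estimating donor numbers.

1. Make a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, observing mercury and chromate precautions, and chill it. Silver nitrate variants are unsuitable because in the cold they mainly mark vessels.
2. Soften each block only enough to cut 3 mm slabs, and immerse them at once.
3. Stand the sealed jars in ice water in the dark, and never let the ice run out. This step matters most. A 4 °C refrigerator is the fallback.
4. Replace the solution with a fresh, cold batch on days 1, 8, 15, 22 and 28.
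5. Stop on day 30. Filling is slow in the cold, so her usual fortnight would show cell bodies but miss spines and branches.
6. Give the slabs three days in 30% sucrose, then cryosection at 100 µm.
7. Record somata per field, spines per 100 µm and Sholl intersections, leaving out stained vessels. Judge completion by spines and branching, since soma counts plateau first.

She should sample the same region and depth in every donor and favour proximal dendrites, because distal ones may stay unfilled. If she also needs full dendritic reach, she can compare a warmer test piece. Support for cold staining rests on few replicates, so it is worth splitting one donor's block between ice water and the bench. She can then plan her sample size from the variation among cold-stained donors.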